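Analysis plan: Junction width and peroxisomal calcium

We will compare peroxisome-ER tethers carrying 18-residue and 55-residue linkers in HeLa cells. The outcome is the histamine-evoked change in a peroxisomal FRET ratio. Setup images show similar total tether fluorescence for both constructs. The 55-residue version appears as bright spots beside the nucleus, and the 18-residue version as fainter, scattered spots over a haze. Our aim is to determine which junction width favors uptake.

The haze and perinuclear spots suggest that these linkers change targeting and organelle position, so matching total fluorescence cannot isolate width. We will compare cells with overlapping peroxisomal tether intensity and nuclear distance, also reporting unmatched results because this precaution is unvalidated.

Native contacts may mask unequal rescue. Each tether and a non-bridging control will therefore be tested under control and ACBD5 siRNA. Our primary test is the construct-by-depletion interaction, with transfections as replicates. Differences will remain construct effects unless electron microscopy confirms different gaps in otherwise comparable cells.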